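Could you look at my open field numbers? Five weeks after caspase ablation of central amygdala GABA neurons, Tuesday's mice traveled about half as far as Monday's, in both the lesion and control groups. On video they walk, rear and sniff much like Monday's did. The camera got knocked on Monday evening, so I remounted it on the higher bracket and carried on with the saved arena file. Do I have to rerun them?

You probably don't need to rerun them. This looks like a calibration error: with the camera higher, the arena covers fewer pixels, but the saved file still applies Monday's pixels per centimeter, so every path reads short. That fits both groups dropping together while behaving normally on video.

To confirm it, measure the arena floor's width in pixels in one frame from each day. If Tuesday's is about half of Monday's, you have your explanation. The saved outline should also look too large on Tuesday's video.

You can then recover the data from the recordings:

- Copy the arena file and recalibrate it on a Tuesday frame, using the known floor width at floor level. Check both axes in case the camera is now tilted.
- Redraw the boundary and center zone, since center time and entries will also be wrong.
- Adjust any pixel-based body size limits, then retrack with the same smoothing and movement thresholds in real units as Monday's.
- Watch a few tracks over the video for dropouts or jumps, because the mice are now smaller in the image.

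For a quick estimate, multiply Tuesday's distances by Monday's pixel width divided by Tuesday's. Use the retracked values for the final analysis, as rescaling won't repair zone or immobility measures.

If the scale change explains only part of the gap, check that frame rate, analyzed duration and lost frames match between days. Hand counting grid crossings for a few mice from each day gives you a check independent of the tracker. Should a real difference remain, include day as a blocking factor, which works because both groups ran on both days.

I would only consider retesting if the videos prove untrackable, since a second exposure brings habituation and won't be comparable with Monday's first. For future sessions, record a few seconds with a ruler on the arena floor before the first mouse.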